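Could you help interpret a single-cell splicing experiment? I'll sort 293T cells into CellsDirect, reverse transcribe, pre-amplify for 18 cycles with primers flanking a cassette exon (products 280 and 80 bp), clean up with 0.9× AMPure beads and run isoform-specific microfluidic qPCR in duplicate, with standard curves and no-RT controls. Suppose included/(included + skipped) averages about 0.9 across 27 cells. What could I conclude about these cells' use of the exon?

The ratio reflects cellular splicing only if both isoforms reach the qPCR with similar efficiency. Here they differ greatly in length and pass through a size-selective step. AMPure at 0.9× retains most of a 280 bp product but discards most of an 80 bp product, which is the skipped isoform.

That loss is large enough to create the result. With illustrative recoveries of 80% and 9%, an equal mixture would read 80/(80 + 9), or about 0.9, and recovery at 80 bp could well be lower. Pre-amplification may favour the shorter product, but cannot be assumed to cancel the loss. Duplicates and no-RT controls would look normal, and standard curves would miss the bias unless the standards underwent the same processing.

The 0.9 therefore probably overstates inclusion substantially. It shows that exon-containing transcripts are present, but not that they predominate, and cells apparently lacking the skipped isoform may have lost it during cleanup. The beads should be replaced with exonuclease I treatment and dilution, and known isoform mixtures, including 1:1, carried through pre-amplification and all later steps. Any saved material from before cleanup can be reassayed this way.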